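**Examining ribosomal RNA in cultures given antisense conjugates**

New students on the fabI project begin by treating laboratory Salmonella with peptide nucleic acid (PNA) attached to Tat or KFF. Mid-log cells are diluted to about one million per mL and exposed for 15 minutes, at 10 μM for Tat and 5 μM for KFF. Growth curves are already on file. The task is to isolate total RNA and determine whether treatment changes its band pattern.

The choice of lysis matters most. Hot formamide works on untreated cells, yet after Tat-PNA it can make 23S and 16S run at distinctly different apparent sizes. Column purification does not correct this.

1. For each carrier, prepare 5 mL cultures with no addition, free peptide, scrambled conjugate and targeting conjugate. Both whole conjugates are essential, because Tat alone and KFF-PNA may give no warning of the artifact.
2. End the exposure with RNAprotect Bacteria and allow 10 minutes for it to preserve the RNA.
3. Centrifuge for 20 minutes at 4°C and about 21,000 × g to recover the sparse cells.
4. Resuspend in pH 8.0 TE with 0.5 mg/mL lysozyme. Vortex briefly three times during 5 minutes at room temperature. Opening the cells this way gives normally migrating rRNA.
5. Add 3.5 volumes of RLT, whose guanidinium denatures RNases. For 100 μL of lysate, use 350 μL.
6. Add 1.5 times that total in absolute ethanol, here 675 μL, and purify on miRNeasy columns. Keep ethanol at 60%, since standard RNeasy cleanup at 35% loses some RNA of 100–200 nucleotides. TRIzol can instead under-recover RNA above 1,000 nucleotides.
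7. Run 80 ng per lane on a 6% polyacrylamide, 7 M urea gel and stain with SYBR Gold. Matching treated and untreated rRNA positions validate the extraction for that conjugate.
8. If positions differ, lyse two portions of a treated culture differently and use the same columns. Do not report antisense damage when the scrambled conjugate shares the shift and another lysis removes it.
9. Record any smear below 100 nucleotides. It can accompany conjugates on either carrier and is unidentified, so it does not prove degradation.
10. Repeat the gel check whenever dose, density or species changes, because the evidence extends only to dilute cultures of one strain.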